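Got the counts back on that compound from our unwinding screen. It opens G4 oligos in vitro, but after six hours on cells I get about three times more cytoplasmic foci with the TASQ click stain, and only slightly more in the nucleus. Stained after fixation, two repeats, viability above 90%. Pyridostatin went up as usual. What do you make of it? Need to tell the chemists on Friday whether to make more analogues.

I'd tell the chemists to hold off on a full series but keep the compound alive. It seems to do something in cells, and more foci needn't mean more G4s. The destabilizer PhpC can also raise mainly cytoplasmic foci in pre-extracted cells stained with azMultiTASQ. The cause is unknown and your compound may differ, but a rise doesn't rule out unwinding.

My best bet is stress granules. They gather RNA into bright, countable spots, would explain the cytoplasmic bias, and form readily in viable cells. Next is a compound artefact, such as fluorescent deposits, aggregates that trap probe, or an azide or alkyne that joins in the click. Third is a real G4 effect: it may expose sites normally covered by proteins, or stabilize RNA G4s despite opening your oligos, particularly if those were DNA. Pyridostatin shows that the stain works but doesn't separate these.

Today, measure total cytoplasmic intensity in your existing images. More spots with an unchanged total suggests redistribution. Then fit in one run with a G3BP1 co-stain, using arsenite (0.5 mM, 30 minutes) as the granule control. Test your current dose, a third and a tenth of it, at one and six hours. Include treated wells with no probe and with RNase A, plus an inactive analogue if you have one. Spots without probe mean compound fluorescence or click chemistry, while RNase-sensitive, G3BP1-positive spots mean granules.

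Also include vehicle, pyridostatin (2 µM, four hours), compound, and both, adding your compound an hour earlier. If pyridostatin raises counts less over compound alone than over vehicle, in both fold change and added foci, that supports destabilization, provided crowded spots haven't saturated the count.

Alongside that, run a CD or UV melt on an RNA G4 with the compound. This tests for stabilization and avoids the fluorescence interference that can produce false screening hits.

If the melt confirms destabilization, and either the pyridostatin rise shrinks or the foci are RNA-dependent without granules, a handful of analogues is justified, with BG4 staining as the follow-up. Otherwise, granules would mean waiting to see whether they track unwinding activity across existing hits, since G4 RNA can itself influence granule formation. If unwinding fails the label-free test, drop it as an unwinder. Should the results miss Friday, ask for another week and have the chemists check purity and solubility meanwhile.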